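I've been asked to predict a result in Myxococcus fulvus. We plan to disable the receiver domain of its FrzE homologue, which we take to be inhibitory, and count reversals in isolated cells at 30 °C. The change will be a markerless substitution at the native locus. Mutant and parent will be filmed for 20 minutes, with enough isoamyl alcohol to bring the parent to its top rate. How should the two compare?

Effects on downstream genes are the usual worry, but a markerless substitution leaves no cassette to cause them.

What bothers me is that we are removing a restraint and stimulating hard at once, while scoring a back-and-forth event. A switch needn't flip faster whenever its input rises. Driven far enough, it may stop flipping.

Here the receiver is the restraint and the alcohol is the drive. My first guess, that the mutant will match or beat its parent, could be backwards, and a quiet mutant would tempt us to call the domain an activator.

In M. xanthus, such mutants reverse more than wild type at low doses but nearly stop at high ones, probably from excess signal. For M. fulvus that is only a suspicion, so I'll predict a possible collapse and test it. I'll titrate parent, mutant and a kinase null from zero through the parent's plateau, sampling closely around half the plateau dose, without forcing a saturating fit. If the mutant drops below the parent, I'll delete its homologue of the amplifier FrzZ. Reversals should return if there was too much signal, and stay rare if there was too little.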